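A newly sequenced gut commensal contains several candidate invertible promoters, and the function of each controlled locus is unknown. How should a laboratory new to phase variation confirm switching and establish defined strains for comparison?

Confirm inversion by PCR first, then lock each promoter on and off by editing its repeats.

- Map the inverted repeats and nearby recombinases. PhaseFinder can detect both orientations in existing short reads and help prioritise loci.
- Pair an outside primer with each of two opposing primers inside the element, and sequence both products. Finding both orientations in cultures from several twice-purified colonies supports ongoing switching. Quantify by qPCR, and try other growth conditions if only one appears.
- Establish which orientation is on by RT-qPCR of the downstream gene or a reporter fusion.
- Use allelic exchange to remove or disrupt one repeat in each orientation, sparing the promoter. Deleting the recombinase is a good alternative when it serves only that locus, but some control many. Deletion freezes existing orientations, so most clones will share the dominant state. To recover missing states, try restoring the recombinase to one mutant on a replicating plasmid. Once PCR shows both orientations well represented, cure the plasmid and type single colonies.
- Keep two or three independent clones per state, sequence their genomes, and confirm stability after about five passages.

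Start with one or two loci, after checking that you can introduce and select a plasmid. Compare on, off and wild type, adding a locus deletion, with assays guided by the gene annotations. Recheck the other invertible promoters in every clone, because chance differences there can masquerade as your phenotype.

If the organism resists genetics, compare naturally on-rich and off-rich colonies, measuring orientation in every experiment.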